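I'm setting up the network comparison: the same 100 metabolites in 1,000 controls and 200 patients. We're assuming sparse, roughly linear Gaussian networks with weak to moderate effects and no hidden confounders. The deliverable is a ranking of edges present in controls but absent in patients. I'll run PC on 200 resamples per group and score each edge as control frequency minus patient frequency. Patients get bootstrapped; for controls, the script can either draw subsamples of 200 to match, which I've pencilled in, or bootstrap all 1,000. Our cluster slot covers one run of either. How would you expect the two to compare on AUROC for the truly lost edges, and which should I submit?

With 100 metabolites you are ranking 4,950 pairs, and in a sparse network nearly all are edges in neither group. AUROC over those pairs will mostly measure whether lost edges outrank that empty background, with shared edges making up only a small part of the negatives.

Suppose you bootstrap all 1,000 controls and an edge scores highly. It could be lost, but it could also be a weak shared edge that PC detects with 1,000 samples and misses with 200. That is a real bias, and it is the reason matching looks attractive.

Now suppose you match and an edge scores near zero. It could be unchanged, or it could be truly lost but too weak to find in 200 controls. A partial correlation of 0.12 gives an expected test statistic of about 1.7 at that size, against 3.8 with 1,000, and PC deletes an edge as soon as any one conditional test fails to reject independence. Averaging over subsamples recovers some of the signal, but the resulting small control frequency is easily cancelled by chance selections in patients. With weak to moderate effects, many of your targets could end up there.

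Matching is also less exact than it looks. Control subsamples drawn without replacement behave like ordinary samples of 200, whereas patient bootstraps add resampling noise to one fixed sample's accidental correlations. You would weaken the control signal while keeping all the patient noise.

So the full bootstrap should separate lost edges better from thousands of empty pairs, at the cost of separating them less well from a much smaller set of shared edges. I expect that trade to give it the higher AUROC, although the margin depends on effect sizes and your PC threshold. The advantage need not hold for precision at the very top, so describe the leading edges as candidate losses, since some may simply have gone undetected in patients.

Change the pencilled setting and submit the bootstrap of all 1,000 controls.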